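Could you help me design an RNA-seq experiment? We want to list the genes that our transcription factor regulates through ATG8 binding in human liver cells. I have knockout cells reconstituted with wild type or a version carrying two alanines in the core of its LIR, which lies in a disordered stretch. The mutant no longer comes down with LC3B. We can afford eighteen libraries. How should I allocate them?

Expression differences between these lines arise only from interactions that the mutation actually disrupts. Yours may still engage most ATG8 paralogs, in which case dependent genes could look unchanged. Settle that before buying libraries.

Make a companion mutant lacking about −1 through +8, counting from the aromatic residue and sparing any localization signal. These boundaries come from limited evidence, so they need testing. Pull down FLAG-tagged wild type and both mutants from nuclear extracts using GFP alone and GFP-tagged LC3A, LC3B, LC3C, GABARAP, GABARAPL1 and GABARAPL2. Correct recovery for input and captured bait. Accept a mutant only if all wild-type interactions drop substantially while expression, localization, turnover and DNA binding hold steady.

Then sequence four replicates each of empty vector, wild type and the two mutants, keeping two libraries spare. Your candidates are genes whose expression follows binding. If the alanines remove every interaction, make that line your main comparison. Finally, check leading candidates by depleting individual paralogs, expecting a relevant depletion to affect wild-type cells more than deletion cells.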